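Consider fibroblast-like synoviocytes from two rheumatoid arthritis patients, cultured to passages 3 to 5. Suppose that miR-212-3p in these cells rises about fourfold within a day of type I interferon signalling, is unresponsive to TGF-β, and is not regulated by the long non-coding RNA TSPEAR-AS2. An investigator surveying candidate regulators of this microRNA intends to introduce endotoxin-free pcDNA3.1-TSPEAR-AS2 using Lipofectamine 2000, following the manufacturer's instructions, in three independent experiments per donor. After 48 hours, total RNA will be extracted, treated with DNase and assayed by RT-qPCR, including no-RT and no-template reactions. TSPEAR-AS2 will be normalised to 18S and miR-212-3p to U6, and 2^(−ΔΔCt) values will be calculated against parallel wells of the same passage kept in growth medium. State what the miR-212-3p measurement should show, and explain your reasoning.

My first thought is that, since TSPEAR-AS2 does not regulate miR-212-3p, the relative expression ought to be about 1. But the calibrator wells receive only growth medium, so I am comparing cells that differ in exposure to lipid and plasmid DNA as well as in the long non-coding RNA.

Would that matter for this microRNA? Cationic lipid delivers double-stranded DNA into the cytoplasm, where cGAS detects it and signals through STING, TBK1 and IRF3 to induce interferon-β. Primary synoviocytes, like other primary fibroblasts, generally retain this pathway. Endotoxin-free preparation does not help, because the DNA itself is the stimulus. Secreted interferon also reaches untransfected neighbours, so even modest transfection efficiency could affect the whole well.

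Then I consider size and timing. An ordinary plasmid dose is a strong stimulus for DNA sensing, and interferon production should begin within hours. The microRNA rises about fourfold within a day of that signalling, and mature microRNAs are usually stable enough for the increase to persist at 48 hours. I would therefore expect this effect to dominate the comparison. DNase and the no-RT reactions guard against plasmid being counted as TSPEAR-AS2 RNA, but they cannot expose a real cellular response to that plasmid. Normalising to U6 will not remove it either.

I expect miR-212-3p to be higher in the transfected cells from both donors, plausibly by roughly two- to fourfold, with a fully developed response giving a ΔΔCt near −2. Alongside the large rise in TSPEAR-AS2, this would falsely suggest positive regulation. I would instead calibrate against the same amount of empty pcDNA3.1 delivered identically, add a lipid-only well, and measure an interferon-stimulated transcript such as IFIT1. Both plasmids should raise IFIT1 and miR-212-3p, and the microRNA ratio between them should be about 1.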